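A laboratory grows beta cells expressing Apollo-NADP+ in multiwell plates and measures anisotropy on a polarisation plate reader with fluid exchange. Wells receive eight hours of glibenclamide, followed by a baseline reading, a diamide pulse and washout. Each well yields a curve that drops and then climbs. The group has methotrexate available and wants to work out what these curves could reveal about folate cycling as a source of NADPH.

Let P be the free NADP pool and f its oxidised fraction. Anisotropy falls as free NADP+ rises, so over a small range, r ≈ a − bPf, with b positive.

If P stays constant during a recording, then:

Plateau shift = r(end) − r(baseline) ≈ −bP[f(end) − f(baseline)].

The signal therefore depends on both synthesis and reduction. Stress appears to raise P and recruit folate cycling to reduce the extra NADP+. Blocking that cycling late leaves the extra oxidised after diamide, making the shift negative. Pyruvate cycling still drives most recovery, so half-time can stay similar.

Methotrexate present throughout may also inhibit NAD kinase. The extra pool then never forms, and the deficit disappears. Shortening the stress risks losing it too.

It follows that you should keep all eight hours of stress and add methotrexate only for the last hour. Compare with vehicle, continuous methotrexate and unstressed wells, fitting the plateau freely. Confirm dose and timing in your cells, and measure NADP pools, because the kinase explanation is inferred.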